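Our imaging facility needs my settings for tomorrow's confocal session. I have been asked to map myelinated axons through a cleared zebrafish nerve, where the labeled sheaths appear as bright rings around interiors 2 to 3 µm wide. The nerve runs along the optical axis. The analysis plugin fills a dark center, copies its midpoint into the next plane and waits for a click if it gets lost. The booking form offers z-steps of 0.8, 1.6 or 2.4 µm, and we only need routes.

Optical planes spare me knife distortion, but the plugin still depends on one plane's midpoint landing inside the same axon in the next. These interiors are only a few pixels in radius, and the fibers wander and change shape. With a longer step, misses can multiply faster than the plane count falls. Working out the drift of a straight, slightly tilted cylinder would give me false comfort.

I will request 0.8 µm and trace every plane, keeping grayscale data at about 0.2 µm per pixel so that the thinnest interiors span ten pixels. My working expectation is that 1.6 µm would add around a third to my corrections, and 2.4 µm somewhat more.

That estimate is borrowed from physical sections and may not fit a confocal stack. To check, I will take a short piece of the fine stack and track one set of axons, including a fair share of the thinnest, using all planes, alternate planes and every third plane. Total stops over that same depth will decide the setting for later sessions. I will also scroll through the overlays for unflagged jumps.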